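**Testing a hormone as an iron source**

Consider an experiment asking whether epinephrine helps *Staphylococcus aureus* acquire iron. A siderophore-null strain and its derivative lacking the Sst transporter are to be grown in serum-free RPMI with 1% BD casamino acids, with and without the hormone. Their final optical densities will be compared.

Leaving out the hormone does not silence Sst. In this medium the parent already obtains iron through it and outgrows the mutant, which can mask or mimic a hormone effect. Restrict iron with heat-inactivated horse serum, starting at 0.2%. Adjust the amount until neither strain grows without ligand, both grow with excess iron, and 200 µM norepinephrine rescues only the parent. Then, keeping the same casamino acid lot, calculate each strain's OD with epinephrine minus its OD without. A gain confined to the parent indicates iron delivery through Sst.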